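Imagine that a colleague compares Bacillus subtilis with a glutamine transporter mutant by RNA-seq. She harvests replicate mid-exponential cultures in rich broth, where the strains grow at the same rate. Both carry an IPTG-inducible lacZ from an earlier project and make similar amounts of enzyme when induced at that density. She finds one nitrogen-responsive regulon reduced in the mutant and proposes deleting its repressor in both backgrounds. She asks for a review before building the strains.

Her proposal is a sensible next step. Low expression of a regulon can mislead when an uptake mutant, short of nutrients inside a host, has become broadly unable to induce genes. Her RNA comes from rich broth, where the mutant grows normally and turns on an unrelated promoter as well as its parent does at the harvest density. Its ability to induce genes under the sampled conditions is already evident, and no further control for that is needed.

She should build the repressor deletion in each background, grow all four strains in the same broth, and harvest at the density she used for sequencing. She can then measure a few of the regulon's transcripts by RT-qPCR in independent cultures, normalizing to stable reference genes.

The informative comparison is the transporter mutation's effect with and without the repressor. If the gap closes when the repressor is gone, that supports a route through the repressor. If the gap persists, she should look at other inputs to those promoters. She can start building the strains as proposed.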